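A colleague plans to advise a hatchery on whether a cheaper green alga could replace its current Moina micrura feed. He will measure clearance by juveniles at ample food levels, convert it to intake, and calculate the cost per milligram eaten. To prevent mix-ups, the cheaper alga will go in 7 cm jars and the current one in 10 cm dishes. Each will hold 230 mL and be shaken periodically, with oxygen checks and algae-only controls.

The costing is only as good as the clearance comparison, and this plan ties each feed to a different shape of water. The jars will be about 6 cm deep and the dishes about 3 cm. Moina swim and clear algae more slowly in the taller, narrower arrangement, so the cheaper alga could be rejected as poorly eaten because of its jar. The proposed controls offer no protection, since the slowdown occurs even when they match.

He should use one vessel type, fill and shaking schedule, and distinguish the feeds with coloured tape.

If supplies force him to use both types, he should run each feed in both at once, starting with six grazed and six algae-only vessels per combination. Animal size and density, food level, light and mixing should match. He can then include geometry as a factor and compare feeds within each vessel type, adding replicates if the confidence interval leaves the purchase in doubt.

I recommend running both feeds in the dishes and basing the costing on those rates.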